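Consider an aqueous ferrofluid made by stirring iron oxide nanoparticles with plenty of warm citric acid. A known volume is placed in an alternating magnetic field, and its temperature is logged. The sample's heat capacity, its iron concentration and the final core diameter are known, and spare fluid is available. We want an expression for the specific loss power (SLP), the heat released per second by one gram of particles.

Begin with an iron balance. The acid etches cores, so total iron is the sum of iron in surviving magnetic particles and iron in dissolved complexes or paramagnetic fragments below about 3 nm. An assay counts both terms, but essentially only the first heats. If its share is F, then

apparent SLP = F × particle SLP.

F is often near one half, so we need a signal that belongs to the cores alone.

At high field, cores approach saturation, while paramagnetic iron responds roughly linearly. With the diamagnetism of water and holder subtracted, the moment is

m(H) ≈ m₀ + kH.

The spontaneous moment m₀ is the signal we need. To obtain it, seal a volume v of the final fluid, freeze it at about 250 K, sweep to about 5 T and extrapolate the corrected linear region to zero field. The highest-field reading would include the unwanted kH.

Since m₀ equals core mass times specific magnetization σ, the magnetic oxide concentration is

c = m₀/(σv).

SI inputs give kg/m³, equivalent to mg/mL. Choose σ for bare cores of the size seen by electron microscopy after treatment, about 50 A·m²/kg at 7–8 nm. A bulk value would undercount the mass.

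For a sample of heat capacity C, power is P = C × dT/dt, corrected for background heating and losses. With heated volume V, and cV expressed in grams,

SLP = P/(cV).

The oxide is about 70% iron, so the assay supplies a check:

F = 0.70c/(total iron concentration).

The same particles dispersed without citrate should give F near one. Otherwise, revisit σ and the calibrations. A low F should come with positive k and a low-temperature upturn in field-cooled magnetization.

Nothing in this derivation fixes F, so measure every batch. SLP scales with σ and inherits its uncertainty. Report it with σ, F, field amplitude and frequency.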